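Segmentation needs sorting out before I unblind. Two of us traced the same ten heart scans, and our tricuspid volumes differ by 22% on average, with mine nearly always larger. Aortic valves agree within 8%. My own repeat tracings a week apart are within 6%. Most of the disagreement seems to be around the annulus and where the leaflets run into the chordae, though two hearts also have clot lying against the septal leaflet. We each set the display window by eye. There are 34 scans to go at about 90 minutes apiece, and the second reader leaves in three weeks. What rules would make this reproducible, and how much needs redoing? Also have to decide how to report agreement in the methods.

You probably draw boundaries differently, since your repeats are tight. While still blinded, agree these rules:

1. Fix the window relative to myocardium and background.
2. End the annular side at a plane through the leaflet hinges.
3. Stop at the free edge, excluding chordae.
4. Exclude clot, flagging inseparable cases for sensitivity analysis.

Practice together on two scans and save reference screenshots. This week, independently retrace all ten tricuspids (at most 15 hours each), aiming for about 10% disagreement or less. Keep the aortic tracings unless the new window shifts them. Then trace the remaining 34 yourself (51 hours), with your colleague duplicating ten before leaving.

From those fresh ten, report Bland-Altman bias and limits, plus an absolute-agreement ICC with its confidence interval. Add your repeatability under the new rules.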